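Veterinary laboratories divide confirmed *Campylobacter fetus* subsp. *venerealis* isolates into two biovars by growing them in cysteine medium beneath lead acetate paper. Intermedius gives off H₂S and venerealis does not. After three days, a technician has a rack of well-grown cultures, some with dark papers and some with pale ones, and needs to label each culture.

Visible colour requires enough accumulated sulfide, and accumulation is roughly production rate multiplied by time. Pale paper can therefore mean either no production or slow production. About one in five intermedius isolates is still below the threshold on day three.

More time helps separate these possibilities. Label dark tubes intermedius, leave pale ones pending, and reread on day five, when most slow producers will have darkened. Since a few will not, check the remainder by L-cysteine transporter PCR: 714 bp means intermedius and 310 bp means venerealis. The timing rests on limited evidence, so verify it locally against PCR.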